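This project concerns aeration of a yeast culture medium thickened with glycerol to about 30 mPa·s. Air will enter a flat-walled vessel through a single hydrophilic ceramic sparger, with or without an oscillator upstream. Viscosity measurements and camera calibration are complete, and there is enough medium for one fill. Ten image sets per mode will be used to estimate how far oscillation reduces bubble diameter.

Randomizing the twenty sets would ordinarily protect against drift, but here it would let the treatment alter the controls. A sparger pulsed in viscous, wetting liquid may give steady bubbles a quarter to almost a half smaller, for thirty minutes or even until dried. The estimated benefit would be biased downward.

A set will therefore qualify as a control only if the sparger has received no oscillation since it was installed dry, including during setup. All ten controls will come first, followed by ten oscillatory sets over an equal duration. Both blocks will begin after size stabilizes and use the same mean outlet flow.

The primary outcome will be one minus the ratio of oscillatory to control number-mean diameter. We will extrapolate the control trend and claim a reduction only if it clearly exceeds that drift. The sets will be reported as repeated measurements of one run.

Because evidence for carryover is limited and comes from other liquids, we will add a final steady hour to look for it. Those images will enter neither the control mean nor the drift estimate.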